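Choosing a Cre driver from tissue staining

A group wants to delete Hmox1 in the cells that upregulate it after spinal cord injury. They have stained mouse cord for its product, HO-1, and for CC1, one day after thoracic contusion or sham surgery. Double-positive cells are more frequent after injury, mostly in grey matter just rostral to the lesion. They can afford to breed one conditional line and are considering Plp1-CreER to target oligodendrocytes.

The choice of driver depends on a cell identity that this staining has not established. Within 24 hours of contusion, nearby grey matter neurons can become CC1-positive. An oligodendrocyte knockout could therefore miss the cells making HO-1. Clean shams offer no protection, because the neuronal labelling appears only after injury.

Before breeding, stain spare injured and sham sections for HO-1, CC1, SOX10 and NeuN at matched levels. Accept a grey matter cell as an oligodendrocyte only when CC1 surrounds a SOX10-positive nucleus. Identify neurons by NeuN, and suspect any large cell with a large, pale nucleus, since injury can weaken NeuN. Then calculate HO-1 positivity per mouse for each cell type, keeping grey and white matter apart.

Induction in confirmed oligodendrocytes supports the proposed line, whereas induction confined to neurons calls for a neuronal driver. CC1 remains usable in injured white matter, but findings there cannot identify grey matter cells. Evidence for the neuronal labelling is limited and qualitative, so measure CC1 and NeuN overlap in your own sections.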